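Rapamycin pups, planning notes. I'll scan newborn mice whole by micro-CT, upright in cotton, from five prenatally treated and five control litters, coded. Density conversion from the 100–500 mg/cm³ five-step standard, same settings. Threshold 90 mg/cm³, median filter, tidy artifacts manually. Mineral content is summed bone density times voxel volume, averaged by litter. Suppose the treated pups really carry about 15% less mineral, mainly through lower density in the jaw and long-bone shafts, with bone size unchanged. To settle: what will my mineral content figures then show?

The treated litters should average roughly 15% less mineral than the controls, with lower density in the jaw and long-bone shafts and little change in bone volume.

Summing calibrated density times voxel volume measures mineral mass, so a fall in density registers even when the bones stay the same size. Since the deficit lies in the best-mineralised parts of the skeleton, could clipping at the top of the CT scale hide it? Control bone would have to reach the scanner's ceiling for that to happen. Newborn mouse bone is thin, porous and only partly mineralised, with voxel values of roughly a few hundred mg/cm³, whereas ordinary bone settings accommodate adult cortex at around 1,000 or more. That leaves ample headroom. The 500 mg/cm³ top step of the standard is no ceiling either, because any denser voxels are converted by extending an approximately linear calibration. Saturation won't compress this difference.

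The fixed 90 mg/cm³ threshold will exclude a few more edge voxels in treated pups, which may slightly enlarge the measured deficit, but most jaw and shaft mineral sits well above it. Filtering is the same for both groups, and coding keeps the manual tidying from favouring either.

I'll keep the plan and compare the five treated litter means with the five control means, expecting a ratio near 0.85, with variation between litters setting the width of the confidence interval.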